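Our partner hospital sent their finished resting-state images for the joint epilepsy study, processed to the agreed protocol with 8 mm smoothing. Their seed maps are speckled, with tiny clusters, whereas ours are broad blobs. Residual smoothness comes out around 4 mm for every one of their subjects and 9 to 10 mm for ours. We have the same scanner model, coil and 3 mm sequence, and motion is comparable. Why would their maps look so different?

Their images almost certainly haven't had the 8 mm smoothing. About 4 mm is what you'd expect from unsmoothed 3 mm data after interpolation. Smoothness adds roughly in quadrature, so applying 8 mm to that gives about 9 mm, just like yours.

The likely causes, in order, are these:

- They exported the files from before smoothing. In SPM, look for a missing s prefix, such as wra instead of swra. Standard fMRIPrep preprocessed outputs are also unsmoothed. Ask for the smoothed set.

- Smoothing was skipped, or the next step read the unsmoothed input. Their log for one subject should show this, and they can rerun from that step.

- The kernel was entered incorrectly. An 8 mm FWHM corresponds to a sigma of 3.4 mm, or about 1.13 voxels at 3 mm. Giving that voxel value to a tool expecting millimetres would smooth very little. Check the exact command and its units.

The quickest test is to smooth one of their subjects by 8 mm yourself, then rerun the seed map and smoothness estimate with the same tools you use on yours. You should get broad blobs and about 9 mm. In fslmaths, use -s 3.4 because it takes sigma in millimetres, whereas SPM takes the FWHM directly. If the result is still far off, check the voxel sizes in their headers.

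If they can't resend, smooth the whole set yourself once they've confirmed what was applied. Doing it after ordinary nuisance regression and temporal filtering is generally fine, provided you handle the brain mask the same way at both sites. If their processing history stays unclear, AFNI's 3dBlurToFWHM can bring both sites to a common measured smoothness.

Have them check the other protocol steps too, and fix this before pooling, because a site covariate won't correct a difference in spatial resolution.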